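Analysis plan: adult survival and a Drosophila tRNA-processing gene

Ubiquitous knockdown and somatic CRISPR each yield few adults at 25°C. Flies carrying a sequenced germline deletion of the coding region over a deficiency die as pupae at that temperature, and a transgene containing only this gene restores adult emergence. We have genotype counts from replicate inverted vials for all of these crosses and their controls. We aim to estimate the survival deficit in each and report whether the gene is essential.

Interpretation. Agreement between knockdown and somatic editing would be insufficient if no null had been examined, because separate toxic effects can both kill flies. In this project, the hemizygous null is itself lethal and the gene alone rescues it. We will therefore treat the lethality as a loss-of-function phenotype and use the standard viability analysis.

Estimation. For each cross, we will count all eclosed adults, mobile or otherwise. Relative viability will be the ratio of test flies to siblings, divided by the ratio expected from Mendelian segregation. We will compare each cross with its control using the odds ratio (a/b)/(c/d), where a and b are test and sibling counts, and c and d are the corresponding control counts. We will give exact 95% confidence intervals, which accommodate empty classes, and inspect replicate vials for consistency before pooling.

Reporting. The primary comparison will be nulls with and without the transgene. We will state that the gene is required for survival to adulthood at 25°C. No further validation crosses are planned.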